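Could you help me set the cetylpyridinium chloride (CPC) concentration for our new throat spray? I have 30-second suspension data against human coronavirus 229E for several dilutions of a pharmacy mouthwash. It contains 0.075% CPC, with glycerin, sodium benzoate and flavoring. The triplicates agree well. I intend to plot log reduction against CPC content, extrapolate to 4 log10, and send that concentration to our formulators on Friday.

Hold off, because that curve could make you specify too much CPC. Benzoate can suppress CPC's activity even though it kills nothing itself, so the mouthwash probably understates the compound's potency.

Run a concentration series of CPC alone beside the mouthwash and CPC with benzoate added at the mouthwash's ratio. Match pH, soil load and contact time. If adding benzoate lowers the log reduction beyond replicate scatter, it is interfering. Choose a starting concentration from the CPC-only curve, then add your spray's excipients back and confirm that the complete spray reaches 4 log10.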